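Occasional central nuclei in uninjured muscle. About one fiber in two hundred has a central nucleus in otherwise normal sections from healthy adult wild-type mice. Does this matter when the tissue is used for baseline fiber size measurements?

No, that is normal, and the tissue is fine for baseline measurements. Healthy adult wild-type muscle commonly has central nuclei in up to about 1 to 2% of fibers, probably reflecting occasional repair after everyday wear. At 0.5%, they will have no meaningful effect on mean or median fiber size.

I'd leave those fibers in, apply the same rule to every baseline sample, and note the percentage, since it makes a useful background figure for any later injury comparison. Go ahead and measure as planned, ideally using minimum Feret diameter at a consistent mid-belly level, because it is less sensitive to slightly oblique sectioning than area is.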